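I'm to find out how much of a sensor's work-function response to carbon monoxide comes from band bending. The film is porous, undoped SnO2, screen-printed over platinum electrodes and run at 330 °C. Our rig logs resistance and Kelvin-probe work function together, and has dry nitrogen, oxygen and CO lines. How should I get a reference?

The obvious route is to vary oxygen, which means declaring electron affinity constant while I fit a slope. If something I hold still is really moving, the fitted number inherits the movement. Muscle MRI has this trouble: set water's free diffusivity too high, and the fitted fibres come out too thin.

For that to bite here, oxygen would have to shift work function by some route besides band bending. It may do so on flame-made, undoped γ-WO3, where resistance against work function can double back, possibly because oxygen adsorbs as molecules. But my film is SnO2, the classical band-bending material in dry oxygen, so the assumption is sound.

I'll step oxygen through dry nitrogen, fit ln R against φ, and take the slope as 1/(m_ref·kT). Then I'll run CO in dry air. Band bending contributes m_ref·kT·ln(R/R_air), and the remainder of Δφ is the affinity change.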